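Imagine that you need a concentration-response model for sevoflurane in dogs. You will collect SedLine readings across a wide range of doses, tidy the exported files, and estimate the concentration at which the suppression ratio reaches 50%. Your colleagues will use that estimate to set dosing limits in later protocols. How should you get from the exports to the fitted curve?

Your most important decision is which points reach the model. This monitor can call a dog's heavily suppressed EEG artifact even when the muscles are quiet. Tidy the files with an artifact cutoff, and you may remove the top of your curve and distort the estimate. Nor can you assume that a low artifact reading means little suppression.

So put the raw tracing beside the suppression ratio and muscle activity at every dose. Throw out proven electrode faults and movement with active muscles and unsuppressed EEG. Keep the quiet, suppressed periods, flagged or otherwise, and then fit your curve.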